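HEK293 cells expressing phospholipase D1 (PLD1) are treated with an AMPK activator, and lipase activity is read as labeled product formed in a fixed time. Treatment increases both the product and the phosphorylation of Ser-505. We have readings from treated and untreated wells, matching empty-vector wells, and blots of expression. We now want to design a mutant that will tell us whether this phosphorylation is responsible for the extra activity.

Begin with what contributes to a reading. Untreated vector wells give the background, V, which includes endogenous enzyme. Wild-type wells add an amount E of protein with resting activity a per unit, so W = V + Ea.

A substitution removes the phosphorylation site, but it may also multiply resting activity by an unknown factor f. At the same expression, M = V + fEa.

Let treatment multiply wild-type activity by R and mutant activity by r. After subtracting the matching vector wells, the increases are Ea(R − 1) and fEa(r − 1). Our hypothesis predicts r = 1. However, the mutant's increase also vanishes when f = 0, whatever r might be. Simply making the customary alanine mutant and seeing no increase therefore cannot distinguish lost regulation from lost catalysis.

We need f independently, and the untreated wells supply it. Since M − V = fEa and W − V = Ea, it follows that f = (M − V)/(W − V). This leads to the procedure.

1. Build S505Q. Glutamine here preserves basal activity, whereas alanine reportedly reduces it to nothing. The evidence is narrow and the cause unknown, so measure f yourself. At an untested serine, build both, since side-chain similarity does not determine f.
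2. Match expression so that E cancels. If V swamps the signal, silence endogenous PLD1 and express resistant constructs.
3. Before examining treated wells, accept a mutant with f near one, within replicate variation. If none qualifies, these mutants cannot isolate phosphorylation. If resting activity requires the phosphate, every such substitution lowers f and the rule does not apply.
4. Compare treated and untreated wells, reporting absolute activities and fold changes. Finding r near one supports the hypothesis, provided AMPK is still activated and the mutant's phosphorylation falls.
5. Add a catalytically inactive mutant to show how f = 0 affects downstream readouts, and a glutamate mutant, which may mimic the phosphorylated state.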